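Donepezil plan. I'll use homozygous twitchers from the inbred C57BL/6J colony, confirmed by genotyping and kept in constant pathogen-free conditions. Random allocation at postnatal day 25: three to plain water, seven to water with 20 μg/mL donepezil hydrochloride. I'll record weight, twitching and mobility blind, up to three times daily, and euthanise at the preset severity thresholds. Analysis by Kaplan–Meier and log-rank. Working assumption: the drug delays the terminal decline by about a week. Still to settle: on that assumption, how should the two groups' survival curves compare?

Let's imagine that the curves have misled us despite correct genotypes and blind scoring, and work backwards. The obvious suspect is an unusual draw of three controls. But these mice share one mutation, an inbred background and constant housing, and untreated twitchers decline on a tight schedule, reaching humane endpoints at roughly 40 days, give or take a few. If we take a rough standard deviation of two to three days, the difference between group means has a standard error of about two days at most. Chance could blur the size of a seven-day benefit, but would rarely erase or create it.

Next we consider the endpoint. Donepezil could alter tremor through its cholinergic action, shifting a severity score without changing the disease. To mislead us, that would have to move euthanasia by several days while weight loss and paralysis progressed unchanged. That seems unlikely at this modest dose, and our weight and mobility records would reveal it.

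On the working assumption, we should see both curves stay near 100% and then fall steeply, with the donepezil curve shifted about a week to the right. Controls should drop in up to three large steps around day 40, and treated mice in up to seven smaller steps around day 47, with little or no overlap in endpoint ages. Log-rank will probably be significant, since complete separation of three from seven gives an exact two-sided rank probability of about 0.02. We expect delayed decline, with both curves still reaching zero.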